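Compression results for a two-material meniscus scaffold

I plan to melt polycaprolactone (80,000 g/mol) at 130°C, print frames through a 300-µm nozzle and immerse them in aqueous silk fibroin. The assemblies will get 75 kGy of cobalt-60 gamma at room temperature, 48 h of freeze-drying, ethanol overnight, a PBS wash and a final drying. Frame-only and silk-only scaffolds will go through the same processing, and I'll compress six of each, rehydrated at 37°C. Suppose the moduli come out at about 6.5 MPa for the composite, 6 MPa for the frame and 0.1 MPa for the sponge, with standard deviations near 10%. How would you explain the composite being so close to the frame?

Your frame and sponge are compressed together, so they share the load roughly in parallel. Adding their moduli gives about 6.1 MPa, with the silk carrying only around 2% of the load. The composite's 0.5 MPa advantage over the frame has a standard error of roughly 0.36 MPa with six samples each, so it is compatible with that sum.

I did consider whether processing changes the polycaprolactone. A 75 kGy dose causes some chain scission and crosslinking, but small-strain stiffness depends mainly on crystallinity and should shift only modestly, while ethanol at room temperature does little. Your frame-only controls also receive the same treatment. Irradiation in silk solution would have to affect the frame quite differently to conceal real reinforcement, which is unlikely because radicals from the liquid reach only the surface of struts about 300 µm thick.

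Silk could also brace the struts or trap pressurised water, but such a soft, porous sponge should add little in a slow, small-strain test.

The composite is close to the frame because the frame is about sixty times stiffer than the silk and carries nearly all the load. I would report that the silk filling preserves the frame's compressive modulus, with no demonstrated reinforcement.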